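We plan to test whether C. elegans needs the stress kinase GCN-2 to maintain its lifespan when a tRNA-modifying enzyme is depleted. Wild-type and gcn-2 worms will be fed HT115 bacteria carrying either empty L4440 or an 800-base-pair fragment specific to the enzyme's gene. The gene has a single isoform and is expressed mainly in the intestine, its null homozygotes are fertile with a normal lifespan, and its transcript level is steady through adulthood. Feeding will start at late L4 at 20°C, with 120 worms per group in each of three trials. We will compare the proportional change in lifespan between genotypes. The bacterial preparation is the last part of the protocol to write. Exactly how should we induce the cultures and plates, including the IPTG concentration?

Standard induction should suit this experiment unless you need unusually weak, strong or sustained knockdown.

A reduced dose would make sense if severe depletion made the worms sick, but null homozygotes are fertile and normally long-lived, and starting at late L4 avoids most developmental effects. Harm confined to gcn-2 worms would be the result you are testing for. Nor is there a clear case for stronger induction, since the intestine responds well to feeding RNAi and there is no alternative isoform or adult rise in expression to overcome.

IPTG and RNA production can affect the bacterial food, but inducing both cultures identically and using the same batches for both genotypes controls much of that. The remaining risk is that normal wild-type survival cannot tell you whether RNAi worked, so weak or unequal depletion could look like independence from GCN-2.

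I would use ordinary induction on plates with 1 mM IPTG. Grow a fresh colony of each HT115 clone in LB with 100 µg/mL ampicillin for 12 to 16 hours at 37°C with shaking, without IPTG or tetracycline. Pour NGM containing 1 mM IPTG and 25 µg/mL carbenicillin, adding both once the agar has cooled to about 55°C. Store the plates in the dark at 4°C and use them within two weeks.

Match the cultures by optical density, concentrate them fivefold and seed 200 µL per 6 cm plate. Let the lawns dry and induce for 24 hours at room temperature before adding worms at 20°C. Transfer to newly induced plates daily during egg laying, then every two to three days.

I am fairly confident this will give useful knockdown, although that depends on the fragment. Confirm it in both genotypes by RT-qPCR around adult day three, using primers outside the fragment.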